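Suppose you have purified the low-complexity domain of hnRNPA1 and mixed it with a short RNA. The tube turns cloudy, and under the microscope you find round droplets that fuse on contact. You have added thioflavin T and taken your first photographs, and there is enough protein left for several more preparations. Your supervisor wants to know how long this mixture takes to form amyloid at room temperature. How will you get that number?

Condensates can glow with thioflavin T when fresh, then look just as round and bright after the sample has formed amyloid. If you wait for brighter droplets, you may wait forever. So put the mixture in a sealed plate and read its total fluorescence from mixing until it levels off. Subtract a blank of dye and RNA, and report when the signal is halfway from its fresh value to its plateau. Then compare fresh and aged material by electron microscopy. A sustained rise with new, unbranched fibrils counts as conversion, whatever your photographs show.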